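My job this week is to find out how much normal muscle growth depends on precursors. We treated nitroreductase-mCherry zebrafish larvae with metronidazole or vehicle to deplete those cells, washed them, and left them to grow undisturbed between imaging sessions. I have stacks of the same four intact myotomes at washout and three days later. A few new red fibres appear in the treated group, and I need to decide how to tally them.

I should count the newly red fibres as precursor contribution and compare them with vehicle in the ordinary way. I would hesitate if the muscle had been wounded after ablation, because damaged fibres can redden for a short time, apparently by admitting mCherry from dead precursors, and those must be excluded. These myotomes stayed intact, and ablation alone does not produce that effect. So I will match each final stack to its washout stack, tally the fibres that gained label, and report the average per myotome for each larva.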